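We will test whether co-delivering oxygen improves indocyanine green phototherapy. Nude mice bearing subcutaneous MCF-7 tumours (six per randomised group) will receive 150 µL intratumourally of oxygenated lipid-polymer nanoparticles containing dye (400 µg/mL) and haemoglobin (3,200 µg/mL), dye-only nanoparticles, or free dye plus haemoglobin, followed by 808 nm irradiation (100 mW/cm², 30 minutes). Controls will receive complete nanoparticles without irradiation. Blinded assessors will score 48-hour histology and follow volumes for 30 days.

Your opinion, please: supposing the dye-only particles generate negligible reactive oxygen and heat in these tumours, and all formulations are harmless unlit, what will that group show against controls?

Your dye-only group differs from the controls in two ways: it lacks haemoglobin and its oxygen, and it undergoes irradiation. Since you are supposing that all formulations are harmless unlit, the first difference contributes nothing by itself. With negligible reactive oxygen and heat from the particles, what remains is whether the irradiation session affects the tumour independently of the dye.

The light dose is 180 J/cm², which sounds substantial, but it arrives slowly at a wavelength that tissue absorbs weakly. At 100 mW/cm² I would expect warming of roughly one to three degrees in a superficial tumour that starts below core temperature. Damage within 30 minutes would require around 43°C, so there is a comfortable margin. Near-infrared light can also modestly alter blood flow and metabolism, but one exposure is unlikely to change a month of growth detectably.

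The irradiated mice will also have half an hour of anaesthesia or restraint that the controls may not share. Sham handling would match that, although any effect should be brief. The 150 µL injection is large enough to disrupt some tumour tissue, but both groups receive the same volume of similar particles, so that injury should cancel.

I would expect the dye-only group to look essentially like the controls. At 48 hours you should see mostly viable tumour, with comparable needle-track damage and spontaneous necrosis, followed by progressive, overlapping growth curves over 30 days. That would mean that the dye-only particles are ineffective at this light dose. It would also make them a useful check that illumination alone does little, against which to judge any benefit from the complete particles.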